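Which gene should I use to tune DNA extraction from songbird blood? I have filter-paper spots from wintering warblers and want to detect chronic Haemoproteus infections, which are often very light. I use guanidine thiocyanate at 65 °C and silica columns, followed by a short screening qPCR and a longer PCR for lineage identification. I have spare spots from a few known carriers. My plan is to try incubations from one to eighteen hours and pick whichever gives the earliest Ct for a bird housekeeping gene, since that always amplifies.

Tune it on the Haemoproteus target, and use one hour of lysis as your reference. The bird gene could lead you to the worst condition. With low-density Plasmodium falciparum in dried blood, overnight lysis in hot guanidine thiocyanate can remove the parasite signal altogether while improving host DNA yield.

That finding rests on one laboratory's work with cultured parasites, and its mechanism is unknown. It has not been established for Haemoproteus, so use your known carriers to find out.

1. Set aside at least three matched low-density spots for each incubation time. Heavy infections could remain positive despite a large loss.
2. Prepare one batch of buffer. A starting recipe from falciparum work is 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5. Changes in alcohol content can also hurt parasite recovery without showing in the host signal.
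3. Shake at 65 °C for one hour, two hours or overnight. Bind, wash and elute each set as soon as its time is up, using equal elution volumes.
4. Run the parasite qPCR in duplicate. Provided amplification is efficient, recovery relative to the reference is roughly 2^(one-hour Ct − test Ct). Three cycles later means about an eighth as much. Count a lost signal as a failure, even if the bird gene improves.
5. Confirm your choice in the lineage PCR. A longer product may benefit from two hours even when the short one gains nothing.
6. In routine batches, extract a weak carrier's spot and a blank. Whenever the carrier fails to amplify, treat that batch's negatives as unresolved.

Until you have those results, stay within one to two hours. If you cannot finish an extraction that day, keep the spots dry and begin in the morning.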